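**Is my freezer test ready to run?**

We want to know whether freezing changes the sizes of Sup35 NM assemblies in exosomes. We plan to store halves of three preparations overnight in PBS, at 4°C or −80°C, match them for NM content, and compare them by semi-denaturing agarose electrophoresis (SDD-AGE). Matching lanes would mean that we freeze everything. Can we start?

**Best answer**

Losses during thawing needn't worry you, since you match for NM. But you are judging every form of a protein with a method suited to one. Whatever lacks the feature that a method depends on goes unreported. In fetal mouse ovaries, staining for TEX14 misses many young bridges between germ cells, because they haven't yet accumulated that protein.

Your gel depends on SDS resistance and resolves small oligomers poorly, so you could approve freezing even if it altered them.

Exosomes that match by SDD-AGE can differ markedly in small oligomers. Before adding detergent, cross-link intact vesicles in 0.005% glutaraldehyde for 15 minutes at 37°C. Quench with Tris, run SDS-PAGE, blot, and compare the oligomer bands. Include exosomes carrying only soluble NM, because they can give a cross-linked smear that their lysate doesn't.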